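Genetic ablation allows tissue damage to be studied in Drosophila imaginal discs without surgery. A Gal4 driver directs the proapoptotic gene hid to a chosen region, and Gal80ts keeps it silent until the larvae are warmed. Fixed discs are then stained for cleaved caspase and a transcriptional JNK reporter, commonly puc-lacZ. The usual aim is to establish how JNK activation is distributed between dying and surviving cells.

Most beginners either induce overnight to obtain a large wound or dissect immediately to catch cells before clearance. Both choices can distort the map, because the reporter appears hours after caspase activation and is depleted late in apoptosis. A short pulse without recovery shows little induction. A 16 h pulse with recovery leaves signal mainly in survivors, wrongly suggesting that they alone respond.

The schedule should therefore favor reporter visibility over killing. Rear larvae at 18 °C, induce for 6 h at 30 °C, and allow 6 h at 18 °C before dissection. Both populations should then be labeled. Include discs fixed when the pulse ends and identically shifted discs without hid. Mark the driver domain with GFP, because survivors within it may be responding to their own Hid.

Active caspase with baseline reporter calls for longer recovery. Extensive death with labeling confined to survivors calls for a shorter pulse. The support for these timings is qualitative, so outside the wing ptc domain, compare recoveries of 0, 6, 12 and 24 h.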